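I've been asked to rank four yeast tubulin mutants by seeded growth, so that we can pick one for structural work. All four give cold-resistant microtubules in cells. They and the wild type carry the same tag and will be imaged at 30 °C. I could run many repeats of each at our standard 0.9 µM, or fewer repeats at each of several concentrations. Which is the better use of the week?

The tag might affect growth, but it's common to all five, so I'll leave that aside. More troubling is that I'd be selecting for a property that can itself break the assay. When subunits assemble well enough, they stop waiting for seeds, and a test at one fixed loading can score the strongest as failures.

Cold resistance makes all four candidates for this, and our standard 0.9 µM may already be too high for them. I could put the very mutant we want in last place.

Several concentrations it is, then, reaching down to about 0.1 µM, since a strong assembler may be measurable only where wild type wouldn't grow. I'll run each pure, gather rates across whatever range works, and rank by fitted slope of rate against concentration, which doesn't require overlapping ranges.

Any mutant that fails throughout gets mixed 1:1 with wild type at 0.5, 0.7 and 0.9 µM total, against wild type at matching totals. I'll credit the mutant with contributing if those grow while 0.45 µM wild type alone doesn't. That method is thinly tested, and effects needn't scale with the mutant fraction, so blends will go in a separate table from the pure proteins.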